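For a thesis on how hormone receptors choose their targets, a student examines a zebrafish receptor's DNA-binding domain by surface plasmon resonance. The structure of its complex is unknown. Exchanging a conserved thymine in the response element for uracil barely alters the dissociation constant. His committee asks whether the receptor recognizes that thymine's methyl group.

Such data arise when a methyl is unimportant, but apparently also when a complex reshapes itself and offsets the loss.

**What can he claim now?**

He can claim only that uracil has little net effect on affinity. Compensation is thinly documented, but his measurement cannot exclude it.

**What should he do next?**

He should measure replicate affinities for T:A, U:A, C:G and 5-methyl-C:G in duplexes of around 60 base pairs. He then judges RT ln[Kd(C)/Kd(5-methyl-C)] and RT ln[Kd(U)/Kd(T)] against error, with RT equal to 0.59 kcal/mol at 25 °C. He also needs DNase I footprints of singly end-labeled T, U and methylcytosine DNA, both free and saturated, reading the free lanes first to identify effects of the base alone.

**Which outcomes would answer the committee?**

Methylcytosine rescue with normal cleavage supports recognition, though it does not prove direct contact. A uracil pattern that differs only when bound shows that his original Kd described another complex. Two null comparisons with specific binding and matching footprints argue against an important contact. Loss of specific binding by both cytosine duplexes leaves the question open.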